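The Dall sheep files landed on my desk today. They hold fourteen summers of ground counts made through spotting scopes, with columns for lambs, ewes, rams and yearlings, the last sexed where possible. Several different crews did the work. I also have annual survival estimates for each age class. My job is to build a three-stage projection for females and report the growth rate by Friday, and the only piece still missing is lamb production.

These numbers come from someone judging horns and body size across a valley. At that distance a yearling of either sex can pass for a ewe, and each crew will mislabel a different, unknown share. The yearling column tells me only how many were recognized. If I apply lambs per recorded ewe to breeders alone, I will probably predict too few lambs.

What I can trust is the sum, so for each summer I will use R = lambs / (ewes + female, male and unsexed yearlings).

My model must then rebuild that sum. Female lambs will be 0.5 × R × (A + 2Y), with adult females A and yearling females Y taken at the same census as the lambs. Doubling Y supplies the males I do not model. It says nothing about yearlings breeding.

I can test this on an imaginary herd of 48 ewes, six yearlings of each sex and 24 lambs. R is 0.40, and 0.40 × (48 + 12) returns all 24, whereas adults alone return about 19.

If independent data show that crews encounter the yearling sexes unequally, I will replace 2 with one plus males per female.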